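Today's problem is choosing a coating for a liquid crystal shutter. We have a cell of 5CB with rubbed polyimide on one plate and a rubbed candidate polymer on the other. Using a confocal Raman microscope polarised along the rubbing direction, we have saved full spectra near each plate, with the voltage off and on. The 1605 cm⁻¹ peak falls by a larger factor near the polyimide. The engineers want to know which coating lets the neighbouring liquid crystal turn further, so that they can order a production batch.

You may be ready to order polyimide, and you could easily tell an anchoring story to justify it. But remember that turning the molecules also changes the refractive index. The focus shifts and distorts while the stage stands still, so the collected signal changes by a factor that depends on depth and voltage. That alone could produce most of our gap.

We need a band that shares the sampled volume but ignores orientation. In 5CB, it lies at 625 cm⁻¹. Confirm that it stays constant as you rotate the polarisation on a uniformly aligned, untwisted cell, because otherwise the correction fails.

Call its intensity N, and call the 1605 cm⁻¹ intensity S. At each plate, calculate R = (S_off/N_off)/(S_on/N_on), carrying through the noise in both bands. Our raw ratio was R multiplied by the optical factor N_off/N_on.

If the gap disappears, it was optical and gives the engineers no reason to prefer either coating, although a very thin anchored layer could remain unresolved. Only a gap that survives in R should influence the order.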